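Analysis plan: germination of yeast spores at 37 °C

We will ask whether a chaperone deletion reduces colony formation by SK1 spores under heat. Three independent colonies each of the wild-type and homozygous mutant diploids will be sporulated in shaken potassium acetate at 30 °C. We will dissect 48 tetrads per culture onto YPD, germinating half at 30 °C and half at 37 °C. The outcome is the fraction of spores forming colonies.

The usual liquid protocol suits this design. When meiosis itself must occur near a strain's upper temperature limit, about 37 °C for SK1, liquid cultures can nearly fail and acetate agar is the better choice. Here, cells sporulate at a comfortable 30 °C and meet the heat only after dissection, so we will keep the flasks. We will confirm that each culture contains enough tetrads, calculate viability as colonies divided by spores dissected, and compare the change between germination temperatures across genotypes, treating each culture as one replicate.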